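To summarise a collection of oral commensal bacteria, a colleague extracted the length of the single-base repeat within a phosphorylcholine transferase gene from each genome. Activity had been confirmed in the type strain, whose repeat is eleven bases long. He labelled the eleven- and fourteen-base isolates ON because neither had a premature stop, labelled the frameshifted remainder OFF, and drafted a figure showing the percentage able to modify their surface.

A coding repeat specifies amino acids as well as setting the frame, so fourteen bases make a different protein from eleven. One added residue can abolish activity, although this is known from just one enzyme. His figure could therefore be too high by the entire fourteen-base share. He should label that group unresolved and plot a range, from the elevens alone to both groups combined. Assaying several independent fourteen-base isolates against active and frameshifted controls, with repeat length and acceptor presence verified, would show where they belong.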